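When a treatment changes the physical state of its target, it can also change how much of that target survives cleanup. The crosslinker DSP is used to preserve protein partnerships, but standard doses drive most of a fragment of the RNA-binding protein FMRP into the debris pellet, probably as large networks. The cleared extract then understates what the cells contained.

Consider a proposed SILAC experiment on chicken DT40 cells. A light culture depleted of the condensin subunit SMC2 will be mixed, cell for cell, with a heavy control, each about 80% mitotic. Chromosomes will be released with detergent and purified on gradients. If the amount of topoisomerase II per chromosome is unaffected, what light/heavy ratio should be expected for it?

Here too, a structural change precedes a separation, so the ratio reflects recovery as well as composition. Depletion corresponds to crosslinking, and chromosome isolation to the clearing spin. The physical reasons differ, since the FMRP fragment probably becomes too entangled and the chromosomes probably too fragile. In this cell line, mutant recovery is roughly half that of the control. Topoisomerase II should therefore read near 0.5, along with the histones, and would wrongly appear to depend on condensin.

A crosslinker can be diluted, but condensin loss is the purpose of this experiment, so the samples must be matched after the losses occur. Arithmetic alone is unreliable, as normalizing an early mixture to histones can leave the wider dataset uninterpretable. Isolate each population separately and pool about three preparations. Determine each pool's DNA concentration, c, with PicoGreen before adding SDS, and take a volume m/c of each to obtain the same mass, m. Check for core histone ratios near one, and finally normalize to H4.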